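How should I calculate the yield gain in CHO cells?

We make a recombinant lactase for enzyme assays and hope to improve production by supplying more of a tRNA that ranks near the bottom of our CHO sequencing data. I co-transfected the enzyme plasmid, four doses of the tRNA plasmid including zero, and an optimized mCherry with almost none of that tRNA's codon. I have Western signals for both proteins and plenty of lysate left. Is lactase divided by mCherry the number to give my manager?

That ratio could hide the very gain you want. Report lactase per unit of total protein, and examine mCherry on its own.

Supplying a scarce tRNA can boost even an optimized reporter that barely uses the matching codon. This happens to GFP with tRNA-Thr(UGU) in HEK293 cells, although its threonine codons are conventionally assigned to another tRNA. If your enzyme and mCherry both doubled, their ratio would tell you to abandon a treatment that works.

Rerun the lysates with a total protein stain, keeping all signals in the linear range. At each dose, the gain is (lactase/stain with added tRNA) divided by (lactase/stain without it). Work out the mCherry gain likewise. Average independent transfections, because equal loading does not mean equal DNA delivery.

The evidence comes from one tRNA in a human line, and some other scarce tRNAs leave GFP unchanged, so your mCherry may be fine. To find out, titrate the tRNA against mCherry without the enzyme plasmid, with an unrelated tRNA alongside. Divide by mCherry only once it has proved steady across doses.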